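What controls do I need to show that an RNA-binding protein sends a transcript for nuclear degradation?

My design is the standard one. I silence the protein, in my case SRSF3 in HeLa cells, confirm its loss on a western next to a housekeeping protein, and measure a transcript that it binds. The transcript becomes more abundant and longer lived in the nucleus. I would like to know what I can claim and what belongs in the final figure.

Above all, show whether the degradation machinery survived your knockdown. HeLa cells depleted of SRSF3 also lose some of their NEXT complex, the adaptor that brings many nuclear RNAs to the exosome. That could account for part or all of your stabilization, even on a bound transcript, while the housekeeping band looks perfect.

1. Expand the western to cover the three NEXT proteins, RBM7, ZCCHC8 and MTR4, along with SRSF3, a core exosome subunit such as RRP40, and your loading control. Do this for every sample, including any partner knockdowns, because these proteins affect one another's levels.

2. Estimate what remains by comparison with stepwise dilutions of the control extract. A missing band may only mean an insensitive antibody.

3. Follow up any decrease by looking at that partner's mRNA abundance and splicing. Do not substitute RNA-seq for the western, as MTR4 protein can drop with apparently normal mRNA.

4. Repeat with separate siRNAs and with related proteins such as SRSF1 and SRSF7. Matching siRNAs and an SRSF3 rescue argue against off-target effects, but indirect effects pass those tests too.

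5. Assay a known NEXT substrate, such as a promoter upstream transcript, in the same nuclear samples, and deplete RRP40 as a positive control. A rise alongside your transcript points toward widely impaired decay.

6. Put depleted partners back, then verify the whole complex by blot. Failure to rescue says little while any subunit is still missing.

7. Leave NEXT undisturbed by measuring decay of a binding-site mutant in undepleted cells. Track nuclear and cytoplasmic pools, since export may change too.

While the partners are reduced or unmeasured, claim only that SRSF3 promotes turnover directly or indirectly, and explain the NEXT route. Recruitment remains plausible because SRSF3 associates with RBM7 and the exosome. The co-depletion evidence rests on HeLa westerns, so run the panel before assuming it for another protein or cell type.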